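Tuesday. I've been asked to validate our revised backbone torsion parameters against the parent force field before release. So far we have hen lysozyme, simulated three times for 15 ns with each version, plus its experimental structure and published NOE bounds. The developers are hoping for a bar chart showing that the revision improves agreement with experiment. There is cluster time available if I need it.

I'll need that cluster time. More lysozyme runs would shrink my error bars without telling me whether the next protein agrees. Such close relatives might differ by mere hundredths of an ångström in mean violation, although short runs are a weak guide to converged behavior. I'll request about forty diverse, ligand-free monomers in matched triplicates.

Meanwhile, I can get the scoring right. The measured NOEs reflect a population, so my three runs must become one ensemble first: R = [mean(r^−p)]^(−1/p), using the same exponent within runs. My window is only a few tumbling times, so I'll check both 3 and 6. Then I'll total the positive values of R minus bound and divide by the number of restraints.

I must inspect the top violations by hand. I don't want our “improvement” to be one misassigned residue. Both versions get any legitimate correction, and I'll show its effect.

New torsions could help hydrogen bonding while hurting J-couplings, so the chart needs several panels. Each gets a mixed-effects model, with version fixed, protein random and replicates nested where unpooled. I'll claim only gains that survive removing each protein and replicate.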